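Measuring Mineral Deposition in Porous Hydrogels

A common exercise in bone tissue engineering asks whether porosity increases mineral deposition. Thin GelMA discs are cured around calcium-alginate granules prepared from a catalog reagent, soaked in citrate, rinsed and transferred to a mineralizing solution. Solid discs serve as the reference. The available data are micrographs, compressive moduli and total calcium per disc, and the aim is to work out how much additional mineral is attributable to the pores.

This attribution requires that the template be gone, because alginate itself binds calcium. A citrate soak does not guarantee that. It undoes the crosslinks, but long chains can stay inside for days, probably restrained by the GelMA network. Even low-viscosity products may be around 170 kDa. A low modulus offers no reassurance, since incompletely leached discs also soften.

The template should therefore be made from chains of roughly 16 kDa. A covered 20 mg/mL solution of sodium alginate is stirred at 80 °C for three days, dialyzed against water at a 3.5 kDa cutoff and freeze-dried before granules are prepared. Cell-free discs, 1 mm thick, are then leached for 48 hours at 37 °C in phosphate-buffered saline containing 55 mM sodium citrate, and rinsed well.

Outcomes vary among laboratories, so clearance must be verified locally. Pilot discs containing fluorescein-labeled alginate, shortened or untreated, are imaged at the center before and after leaching. Loss of signal supports removal without excluding traces. Calcium measurements should be repeated on scaffolds from a preparation that passes this check.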